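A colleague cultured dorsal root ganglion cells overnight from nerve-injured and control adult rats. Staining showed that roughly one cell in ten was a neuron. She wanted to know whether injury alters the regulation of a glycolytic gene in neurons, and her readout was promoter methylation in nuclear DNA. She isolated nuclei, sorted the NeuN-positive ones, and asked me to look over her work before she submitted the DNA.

Most people would begin by purifying the neuronal material, as she did, and here that is correct.

I would have questioned purification had she been measuring oxygen consumption or acidification. In overnight adult rat cultures, the few neurons can dominate both rates, probably through their much greater size. For those assays, it pays to wash the loosely attached neurons out of sister wells soon after plating and see how little signal the remaining cells produce.

Her assay reads nuclear DNA, however. A huge neuron and a tiny glial cell each supply about two copies of the promoter, so size gives the neuron no extra weight. In an unsorted sample, about nine tenths of the templates would be non-neuronal. A neuronal change would be diluted roughly tenfold, and a modest glial change could pass for a neuronal one. Washed wells would tell her nothing that alters this arithmetic.

She should make the ordinary checks of sort purity and DNA yield, process injured and control samples together, and submit the DNA as planned.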